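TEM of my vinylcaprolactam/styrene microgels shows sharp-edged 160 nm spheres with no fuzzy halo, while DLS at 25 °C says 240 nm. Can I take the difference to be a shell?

Not from those numbers alone. TEM shows dried, shrunken particles, while DLS measures them swollen and favours the larger ones, so even a uniform microgel could give that gap. A vinylcaprolactam-rich shell on a styrene-rich core is plausible, though, and could be invisible without staining.

The quickest check is DLS at 50 °C. A fall towards 160 nm shows that the gap is mostly swelling, but not where that swelling occurs. To locate it, try negative staining with 1 to 2% phosphotungstic acid, measuring at least 100 particles. Cryo-TEM or SAXS would give firmer evidence in the wet state. If heating leaves the size unchanged, check a dialysed, dried sample for poly(vinylcaprolactam) by NMR, since some hydrophobic comonomers that react first can exclude vinylcaprolactam instead of gaining a shell.

For now, report both diameters without calling the 40 nm difference in radius a shell thickness.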